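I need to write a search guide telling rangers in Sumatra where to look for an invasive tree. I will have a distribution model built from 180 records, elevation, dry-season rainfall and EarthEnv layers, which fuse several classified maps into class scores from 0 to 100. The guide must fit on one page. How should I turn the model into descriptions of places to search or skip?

Best answer: You are about to translate a composite number into a physical description. Whenever two things feed a number, a change in one is easily credited to the other. Infrared water indices, for instance, can rate one face of a wheat leaf wetter than the other, probably because they also sense structure or composition.

In your layers, cover stands where leaf water does, and agreement among maps is the additional influence. A forest score of 40 could mean partial forest or conflicting classifications. If the tree was recorded where maps conflict, suitability can decline with almost every class. You might send rangers along edges and tell them to skip infested forest.

These values are not percentage cover, so check certainty before wording the guide. For every pixel except open water, find the highest score among all land classes, including any that you did not model. Display it alongside suitability and compare presences against background. If the promising sites have low values, give rangers their coordinates without any advice about edges or vegetation to skip, and ask them to record the cover that they find.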